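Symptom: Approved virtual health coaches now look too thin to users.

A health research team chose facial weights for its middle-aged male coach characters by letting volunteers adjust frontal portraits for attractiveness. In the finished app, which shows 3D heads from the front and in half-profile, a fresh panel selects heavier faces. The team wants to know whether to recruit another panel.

Each setting arises from a face seen in a particular format, and changing the format can move the optimum. Young men's faces run roughly one and a half BMI units heavier in two-view 3D than in photographs, whereas replacing the panel or the transform's source faces changes little. Further recruitment is therefore unlikely to help. Have one panel adjust both versions in randomized blocks, average each person's 3D-minus-portrait difference, and use the 3D settings for the app. Measure this gap yourself, because the evidence is slim and does not cover middle-aged faces.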